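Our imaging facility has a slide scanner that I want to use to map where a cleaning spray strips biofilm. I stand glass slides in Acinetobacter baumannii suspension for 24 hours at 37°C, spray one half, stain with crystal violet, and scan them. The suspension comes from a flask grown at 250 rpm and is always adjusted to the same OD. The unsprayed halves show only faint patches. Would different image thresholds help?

A threshold cannot recover biomass that never formed. Your scanner depends on the same attached material as an extracted dye reading, and that material depends on how the inoculum was raised. Cells from an unshaken flask produce much more biofilm on glass in a day than shaken cells supplied at equal density.

Seed low-salt LB with a fresh colony and let the flask sit at 37°C for roughly 24 hours. Resuspend the culture only when you are ready to measure it, bring it to OD600 0.05 in fresh broth, and add the slides promptly. Do not return it to the shaker to freshen it, as that could undo the benefit. Keep flask type, volume and culture age fixed, and record that there was no agitation.

Before spraying anything, scan slides from three independent starters grown each way, using identical settings and matching regions. Covered area need not rise in proportion to biomass, so check background-corrected stain density too. Include a water-only spray in the main experiment, because heavier staining does not establish that a film withstands rinsing.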